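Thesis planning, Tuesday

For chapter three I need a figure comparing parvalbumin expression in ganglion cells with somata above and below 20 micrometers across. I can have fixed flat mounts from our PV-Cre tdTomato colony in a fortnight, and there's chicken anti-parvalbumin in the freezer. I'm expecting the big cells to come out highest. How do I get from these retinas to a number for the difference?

Simply measuring the chicken signal won't get me there. In this very tissue, big cells can be bright with a chicken stain and dim with a rabbit one, while the set of positives stays the same. Reporter bleed-through is one candidate, and uneven reporting by a primary is another.

So I need reporter-free mice and an independent rabbit antibody. I'll double-label one half of each retina in green and far-red, and flip the colors for the other half. I'll keep pixels below saturation and draw shared masks from RBPMS. My number is big-cell intensity over small-cell intensity, each minus background, worked out per stain.

If the numbers match, I can argue for expression. A gap tied to color sends me to the detection setup. A gap tied to antibody means titrations and single stains. After that I'd need something like sorted-cell mass spectrometry, since tdTomato only marks recombination.

I'll request the mice today. Pending confirmation, my axis reads "chicken anti-parvalbumin labeling intensity," with detection details in the legend.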